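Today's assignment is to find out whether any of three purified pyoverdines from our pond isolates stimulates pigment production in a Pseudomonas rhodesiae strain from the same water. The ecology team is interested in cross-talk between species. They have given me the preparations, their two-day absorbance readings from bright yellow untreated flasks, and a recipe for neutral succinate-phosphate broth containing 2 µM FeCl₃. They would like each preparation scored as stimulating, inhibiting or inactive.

Those yellow controls bother me. The cells are already short of iron, and any pyoverdine they can use will feed them, so I might score a real stimulator as an inhibitor.

Fresh ferrous sulfate at 2 µM can hold production down for two days despite aeration, with no chelator. I'll dispense iron-free broth, add each pyoverdine at 0, 1 or 10 µM, and only then add 2 mL/L of just-dissolved, filtered 1 mM FeSO₄. That order lets binding precede precipitation. I'll keep ferric flasks alongside, inoculate lightly, and shake for two days. Dividing supernatant A400 (1 cm) by 0.019 and subtracting the dose gives new pigment in µM.

I only know this baseline holds for one P. putida strain. My untreated ferrous flasks must grow and stay pale, or I'll need to find the lowest iron level that represses.

I also need to test whether the recipient can use each preparation, since an unusable one can raise production through starvation. Stimulation at 1 µM would argue against that, provided the leftover 1 µM iron represses by itself.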